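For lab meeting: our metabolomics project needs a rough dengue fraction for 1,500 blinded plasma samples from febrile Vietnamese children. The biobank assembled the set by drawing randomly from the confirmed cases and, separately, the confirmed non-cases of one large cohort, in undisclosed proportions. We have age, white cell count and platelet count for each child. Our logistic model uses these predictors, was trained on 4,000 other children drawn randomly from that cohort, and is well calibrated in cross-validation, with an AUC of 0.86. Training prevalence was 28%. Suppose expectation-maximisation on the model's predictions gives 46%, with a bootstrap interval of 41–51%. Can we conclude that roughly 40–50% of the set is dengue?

Your estimate relies on the model being calibrated in the training population, and on children with and without dengue each looking the same in the blinded set as they did in training. Only the proportions of the two groups may change.

The second condition is the one that usually fails. If the non-cases had been chosen for severe illness or sampled later in their fever, for example, their lower platelet counts could make them resemble dengue, and expectation-maximisation would report extra cases that were not there. But your biobank drew randomly within each diagnostic group, and your training children came randomly from the same cohort. That preserves the distributions of age, white cell count and platelet count within each group, apart from sampling noise. Undisclosed mixing proportions are precisely what the method is designed to recover.

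Calibration is supported by cross-validation on 4,000 children, about 1,100 of them cases, which is ample for three predictors. The training prevalence of 28% does not anchor the answer, because the procedure iteratively adjusts the predicted odds for the new prevalence. Nor does an AUC of 0.86 introduce the bias that counting thresholded predictions would. With calibrated probabilities, overlap between the groups mainly costs precision.

For 1,500 samples and this degree of separation, a standard error of about two percentage points is reasonable, consistent with your interval. If the bootstrap held the fitted model fixed, it omitted some training uncertainty, but with a training set this large, including it should widen the interval only modestly.

Yes, you can conclude that roughly 40–50% of the set is dengue, and the risk of being materially wrong for your purpose is small. Go ahead with the estimate of 46% and its interval of 41–51%.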